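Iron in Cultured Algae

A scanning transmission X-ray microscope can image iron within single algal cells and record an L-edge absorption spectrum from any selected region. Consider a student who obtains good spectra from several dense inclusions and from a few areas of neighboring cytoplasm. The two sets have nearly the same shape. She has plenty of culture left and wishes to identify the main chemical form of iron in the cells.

Cytoplasm that yields a good spectrum may be unusually rich in iron. Its likeness to the inclusions therefore cannot establish the chemistry of the dilute remainder, where most of the iron may reside.

The informative comparison is between inclusions and whole cells. Record a bulk spectrum from many washed cells, prepared identically, at the same edge and calibration. Fit both with the same references, and take the dominant form from the bulk. Disagreement suggests overlooked iron or a preparation artifact. Lacking a bulk spectrum, the student can describe only the regions she measured.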